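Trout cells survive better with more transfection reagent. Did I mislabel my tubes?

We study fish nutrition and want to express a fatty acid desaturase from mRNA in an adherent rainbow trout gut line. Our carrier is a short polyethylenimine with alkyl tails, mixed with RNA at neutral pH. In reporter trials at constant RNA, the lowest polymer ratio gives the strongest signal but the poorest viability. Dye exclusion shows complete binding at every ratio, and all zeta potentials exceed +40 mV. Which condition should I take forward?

Data like yours can arise when there is enough polymer to bind the RNA but too little to keep the resulting particles separate. They gather into aggregates that still exclude dye and still carry a high positive charge. Large particles sink faster, in proportion to diameter squared, so at equal density a 1,000 nm particle falls about eleven times as fast as a 300 nm one. Attached cells probably receive a larger dose, which raises expression and damage together. Your labels may be fine, but neither of your checks can tell you whether this is happening.

Start from the ratio where your dye curve flattens, and make roughly two, four and eight times that, plus your troublesome condition. Use equal RNA throughout.

Above all, get a diameter for each by dynamic light scattering. Wait as long as you normally do before dosing, and if possible repeat in your medium at your culture temperature. A reading around a micron or more is the warning sign.

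Next, prepare the oversized condition in buffer at about pH 5.4 to charge more of the amines, leaving its composition alone. Compare size and viability against the neutral version, and give other wells just buffer or just polymer. If it becomes small and better tolerated, total polymer cannot by itself explain the deaths, and aggregation is implicated.

For supporting evidence, photograph fluorescently labeled RNA at around 4, 8 and 24 hours. Settling should give coarse puncta and early uptake, while dispersed particles should accumulate more gradually.

Then choose among the small, well-tolerated preparations by desaturase activity, since reporter brightness may exaggerate the functional difference. Raising the ratio is the first fix to try, because acidic mixing can weaken delivery.

This reasoning rests on sparse work in human cancer cells, and pH may affect more than size. Your trout cells will have their own limit for free polymer, so watch viability at the top ratio too.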